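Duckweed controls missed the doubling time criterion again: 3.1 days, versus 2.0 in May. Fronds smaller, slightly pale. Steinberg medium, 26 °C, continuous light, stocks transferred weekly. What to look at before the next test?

Small, pale fronds make me suspect nutrition first, either ageing iron stock or plants that run short between transfers. Remake the Steinberg stocks, especially iron/EDTA and trace elements, store the iron in the dark, and check for pH 5.5 and no precipitate. Add filter-sterilized iron after autoclaving. If stock cultures cover the surface within a week, transfer fewer colonies twice weekly.

Next, measure temperature in the vessels and light at frond level. Your 26 °C is already at the top of the OECD range of 24 ± 2 °C, and lamps can push the medium higher, so I'd set 24 °C for both stocks and tests. Aim for 85 to 135 µmol/m²/s and replace faded lamps.

Also look for cloudy medium, green film or slimy roots. If you find any, restart from a clean culture.

To separate the causes, run old against freshly made medium at both 24 and 26 °C for seven days, with three vessels each and 9 to 12 fronds per vessel. You need about a sevenfold increase to meet the 2.5 day limit. Count on days 3 and 5 too, since recovery appears first in new fronds. If nothing improves, order a fresh culture.

Give the stocks two or three weeks under the corrected conditions, and get one passing control run before committing test samples.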